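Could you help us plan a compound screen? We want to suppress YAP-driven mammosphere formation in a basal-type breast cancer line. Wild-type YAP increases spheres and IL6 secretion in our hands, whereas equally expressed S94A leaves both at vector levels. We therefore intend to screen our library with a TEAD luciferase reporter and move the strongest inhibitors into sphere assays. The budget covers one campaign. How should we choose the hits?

Before buying plates, find out whether lowering TEAD lowers your spheres. Your reporter choice rests on S94A, which impairs association with SRF as well as TEAD. Mammary responses lost with this mutant can increase when TEAD is depleted, so you could select excellent reporter inhibitors that miss your phenotype.

1. Identify the TEAD paralogs in your line and suppress them jointly with stable shRNA.
2. Run the deciding experiment with empty vector and wild-type YAP, each carrying control, TEAD or SRF shRNA. Measure spheres, IL6 and viability. Leave out hyperactive YAP, which can inflate counts through anchorage-independent growth.
3. Require CYR61 and ANKRD1 to decline after TEAD depletion, and improve the knockdown if they don't. CTGF cannot separate TEAD activity from SRF activity.
4. Compute the retained effect for each endpoint: (YAP − vector) with knockdown, divided by (YAP − vector) with control shRNA. Look at the unnormalized values for changes in baseline.
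5. Confirm specificity with shRNA-resistant TEAD, alongside versions defective in DNA or YAP binding to test involvement of the complex.
6. Let the sphere result choose the screen. If the retained effect is near zero in healthy cells, keep your reporter and rank nontoxic hits by potency. If it is intermediate, deepen the knockdown to help distinguish partial dependence from incomplete depletion. If it is near or above one, screen on spheres directly or identify the responsible factor first. Residual TEAD remains possible, but is a poor basis for your only campaign.
7. To identify that factor, run target-set enrichment on genes induced within hours of YAP activation and deplete the nominees. Check for weaker binding to S94A and for reduced YAP promoter occupancy after depletion.

Don't simply substitute an SRF reporter. That mechanism has limited support, and your SRF knockdown should justify the switch first.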